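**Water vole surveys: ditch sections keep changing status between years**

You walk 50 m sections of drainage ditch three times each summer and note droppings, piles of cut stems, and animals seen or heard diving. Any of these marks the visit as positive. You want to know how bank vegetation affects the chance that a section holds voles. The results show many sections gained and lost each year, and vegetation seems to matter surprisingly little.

**Likely cause:** Some positives may come from empty sections. Rain makes old droppings look recent, and a splash can be a rat. Accepting every record tends to exaggerate occupancy and turnover and can flatten habitat effects.

**Fix:**

1. Grade each observation by fixed rules. A clear view of a water vole confirms presence, but a glimpse does not. A diagnostic latrine deposited since your previous visit could confirm it, but undated droppings cannot.
2. Keep a 0/1 record for each sign and grade on every visit. Score plainly old sign as zero.
3. Give each section a yearly state z ~ Bernoulli(ψ), with logit(ψ) depending on vegetation.
4. Fit y_s ~ Bernoulli(z·p_s + (1−z)·f_s) by MCMC, giving each record type its own true detection probability p and false detection probability f. Fix f = 0 for confirming records. Confirmed sections let the model tell the two rates apart.

**What will not help:** Separating signs without allowing errors changes little, and discarding droppings wastes real detections.

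**Check:** Run posterior predictive checks for each sign and refit with stricter rules. If confirmations are scarce, simplify and vary the priors.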